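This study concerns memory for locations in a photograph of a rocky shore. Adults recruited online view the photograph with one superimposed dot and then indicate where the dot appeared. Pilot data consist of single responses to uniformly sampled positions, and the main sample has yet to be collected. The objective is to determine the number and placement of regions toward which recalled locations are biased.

We will estimate the entire density of remembered locations through iterated reproduction, leaving the number of regions free. Fitting preset prototypes could omit regions and mislocate others, wherever those prototypes were initialized.

Each of 500 chains will begin at a random position and pass through 20 different participants, each reproducing the preceding response. Exposure and retention will be one second each, with the photograph randomly displaced at test. Chains will be extended until successive distributions agree.

Final positions will be smoothed with a Gaussian kernel of 0.04 of image size. Because graded structure near edges and corners is expected, we will report strength and elongation alongside location. A peak will count only if it recurs in both random halves of the chains and at widths of 0.03 and 0.05.

Attraction will be tested by comparing the directional agreement of neighboring errors with chance, since low noise alone can produce clusters. Random filler trials will test carryover, and within-person chains will test whether priors are shared.

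The count will be presented as a group result specific to this photograph, exposure and smoothing.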